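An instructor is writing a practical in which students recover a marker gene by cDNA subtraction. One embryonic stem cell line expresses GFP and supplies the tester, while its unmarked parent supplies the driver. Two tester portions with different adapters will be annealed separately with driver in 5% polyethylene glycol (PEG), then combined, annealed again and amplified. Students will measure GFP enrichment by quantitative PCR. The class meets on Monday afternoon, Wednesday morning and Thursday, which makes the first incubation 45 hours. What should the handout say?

Most people would keep one buffer throughout, reasoning that extra time just removes more shared cDNA. But follow the molecules. Efficient amplification needs a hybrid carrying both adapters. Those adapters start in separate tubes, so the product must form after pooling, from strands still unpaired. With embryonic stem cell cDNA at constant 5% PEG, a first step beyond about 18 hours yields no amplifiable library. Raising PEG to 15% for the second step gives one even after 45 hours, and improves enrichment of a tester-only transcript like GFP more than tenfold.

Why should that be? Most likely, long annealing leaves single strands scarce, and crowding by PEG helps them pair. It could instead be that heat damages the template and PEG makes up the yield. The handout is the same under either explanation.

For pooled volume V and added volume x of 55% stock, 5V + 55x = 15(V + x), so x = V/4. Specify 35-fold driver on Monday. On Wednesday, have students pool without denaturing, add 2.5 µl of stock per 10 µl, and anneal for 24 hours before Thursday's PCR.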